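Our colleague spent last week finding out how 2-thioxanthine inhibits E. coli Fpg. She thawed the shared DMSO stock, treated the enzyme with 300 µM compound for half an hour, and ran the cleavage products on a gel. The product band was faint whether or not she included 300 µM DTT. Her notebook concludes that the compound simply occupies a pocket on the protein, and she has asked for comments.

The conclusion is premature, chiefly because nobody has checked what the shared tube contains. Pure 2-thioxanthine should not inhibit at this dose, but its disulfide, which can arise in DMSO, oxidises Fpg's zinc finger. Matched DTT protects so weakly that both lanes could look alike after half an hour. She should submit the stock for LC-MS and repeat the gel with newly prepared, DMSO-free thione. She should also compare zinc release rates, using 4-(2-pyridylazo)resorcinol at 500 nm, with no reductant, 300 µM DTT or 1.5 mM TCEP. If TCEP stops release, she should seek protein disulfides by non-reducing mass spectrometry.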